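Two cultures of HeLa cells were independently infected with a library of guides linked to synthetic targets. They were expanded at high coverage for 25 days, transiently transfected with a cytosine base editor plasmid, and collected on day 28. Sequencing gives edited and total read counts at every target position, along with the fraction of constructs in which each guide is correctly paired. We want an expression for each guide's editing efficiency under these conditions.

Read fractions reflect both how often cells were edited and how much they multiplied afterward. If a fraction p is edited and expands w-fold relative to the rest, its share becomes pw / (pw + 1 − p). Weeks of constitutive editor expression can push w below one, depressing late measurements.

Here the editor was present for only three days, so that prolonged competition never occurred. Taking w ≈ 1 leaves p. With N total reads and correctly paired fraction c, edited reads are E ≈ Ncp. Use day 28 as usual, calculating p = E / (Nc) and checking replicate agreement.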